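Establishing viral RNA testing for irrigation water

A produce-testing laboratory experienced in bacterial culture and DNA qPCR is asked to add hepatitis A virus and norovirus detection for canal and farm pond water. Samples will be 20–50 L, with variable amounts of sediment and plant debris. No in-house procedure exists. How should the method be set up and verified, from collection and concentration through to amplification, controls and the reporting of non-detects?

Use dead-end hollow-fiber ultrafiltration followed by one-step RT-qPCR with the ISO 15216 assays for hepatitis A and norovirus GI and GII.

Filter on site through a coarse screen, keeping spare filters for clogging. Chill, and backflush within 48 hours with 500 mL of Tween and polyphosphate solution. Add mengovirus as a process control, precipitate overnight with 10% PEG 8000 and 0.3 M NaCl, and extract with inhibitor removal, including the solids. Use an RNase-free area.

Humics can survive cleanup and inhibit reverse transcription despite BSA, so try T4 gene 32 protein (25 ng/µL) alongside non-acetylated BSA (400 ng/µL) in the mix. The benefit varies, so compare spiked extracts with and without it.

Test 5 µL duplicates, neat and 1:10, with blanks, positives and RNA inhibition controls for each target. Borrow ISO's criteria of at least 1% recovery and at most 75% inhibition. Verify overall recovery and the 95% detection limit by spiking clear and muddy water before filtration.

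Report "not detected" with a sample-specific limit per liter, and control failures as inconclusive. Positives don't establish infectivity.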